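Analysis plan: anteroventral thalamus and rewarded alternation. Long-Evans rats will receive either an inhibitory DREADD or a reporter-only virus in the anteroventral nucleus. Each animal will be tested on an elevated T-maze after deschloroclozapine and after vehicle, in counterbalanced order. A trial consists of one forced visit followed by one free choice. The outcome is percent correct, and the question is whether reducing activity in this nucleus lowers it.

Correct choices arise from memory for room location, for direction, or for the look, feel and smell of an arm. Partially inhibited rats may compensate with those arm features, and cleaning addresses only smell. Standard scores alone can therefore conceal an impairment.

We will collect both stationary and rotated trials on a symmetrical cross maze. Between sample and choice, rotated trials will turn the apparatus 90° or 180°, with angle and direction balanced and unpredictable. Rats will always start from room south with north blocked, and choices will be rewarded and scored by room location. Twelve standard and at least four drug-free rotation sessions will precede testing. Delay and handling will be matched, and task order counterbalanced.

We will first confirm similar baseline accuracy and running times, and control accuracy well above 50% under rotation. We will then test the virus-by-drug interaction within each task. A rotation-specific claim will require a virus-by-drug-by-task interaction. Bayes factors will separate spared from inconclusive performance. Because rotation leaves directional cues and may simply be harder, we will not infer a selective landmark deficit.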